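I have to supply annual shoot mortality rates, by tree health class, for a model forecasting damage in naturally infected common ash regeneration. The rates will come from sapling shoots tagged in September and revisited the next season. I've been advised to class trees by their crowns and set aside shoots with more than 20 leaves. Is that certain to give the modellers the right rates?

No, but it is a sound default. Those leafy shoots, mainly collar sprouts on badly damaged saplings, have less necrosis and much lower next-season mortality, so pooling could understate losses in my worst class. The evidence is a small, unmatched set of shoots, and if the gap merely reflects where and when they were tagged, adjusting for plot and year would suffice.

I'll send rates by crown class for shoots with at most 20 leaves, plus a separate line giving the excluded shoots' share, necrosis and mortality.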